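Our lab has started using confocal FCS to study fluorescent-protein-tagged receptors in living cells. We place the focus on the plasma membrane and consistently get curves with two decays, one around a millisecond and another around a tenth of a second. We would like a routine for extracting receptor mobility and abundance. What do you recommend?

Model three processes: add slow 2D surface diffusion to fast 3D intracellular diffusion, then multiply by a photophysics factor starting near 5–10 µs. The millisecond decay resembles blinking, but the focus is far thicker than the membrane and also catches membrane-bound receptor moving inside the cell, even without free fluorophore. Mistaking that motion for blinking overestimates surface abundance.

For each new construct, enlarge the observation volume by opening the pinhole to twice its diameter. Keep the 3D term if the fast decay shifts later, and otherwise assign that decay to photophysics.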